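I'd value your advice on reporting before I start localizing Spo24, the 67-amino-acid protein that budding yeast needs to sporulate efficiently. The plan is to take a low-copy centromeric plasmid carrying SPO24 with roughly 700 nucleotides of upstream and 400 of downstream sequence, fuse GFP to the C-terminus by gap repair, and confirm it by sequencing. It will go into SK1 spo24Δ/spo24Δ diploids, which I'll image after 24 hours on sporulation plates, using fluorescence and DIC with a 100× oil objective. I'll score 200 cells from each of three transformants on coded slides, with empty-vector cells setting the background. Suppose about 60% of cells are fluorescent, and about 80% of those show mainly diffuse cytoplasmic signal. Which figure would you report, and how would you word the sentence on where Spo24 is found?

Your two percentages measure different things. The 60% reflects plasmid retention, expression and detection threshold. Centromeric plasmids are lost from some cells, and dark cells tell you nothing about location, so multiplying through to 48% would mislead.

Background may not cancel exactly, because your empty-vector cells lack Spo24 and should make fewer autofluorescent spores. However, spore-wall dityrosine is mainly UV-excited and peripheral, so it is unlikely to explain a clear, diffuse GFP signal in half your cells. If the signal is faint, compare cells at matching stages by DIC, ideally against untagged SPO24.

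GFP is also nearly four times Spo24's size and could impair it, or be cleaved off and diffuse freely. Size alone doesn't establish either problem, though both limit what you can say about the native protein. Ascus counts against empty vector and untagged SPO24, plus an anti-GFP blot, would support that extension.

I would report the 80%, with its denominator: "After 24 hours on sporulation medium, plasmid-expressed Spo24–GFP showed mainly diffuse cytoplasmic fluorescence in about 80% of fluorescent spo24Δ/spo24Δ cells (about 360 of 600 cells scored were fluorescent; three transformants)."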